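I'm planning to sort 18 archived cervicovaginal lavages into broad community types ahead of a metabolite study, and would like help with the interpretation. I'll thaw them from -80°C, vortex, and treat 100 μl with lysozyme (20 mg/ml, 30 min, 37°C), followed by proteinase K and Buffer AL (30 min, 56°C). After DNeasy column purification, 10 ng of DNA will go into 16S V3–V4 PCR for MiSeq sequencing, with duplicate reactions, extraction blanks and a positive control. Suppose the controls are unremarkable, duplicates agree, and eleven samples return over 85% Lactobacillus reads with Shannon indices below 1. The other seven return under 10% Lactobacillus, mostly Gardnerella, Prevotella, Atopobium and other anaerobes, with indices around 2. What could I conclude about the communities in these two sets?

The eleven are low-diversity, Lactobacillus-dominated communities, and the seven are diverse anaerobic communities corresponding to community state type IV. The latter pattern is associated with bacterial vaginosis, although sequencing alone is not a clinical diagnosis.

Composition and diversity agree, there are no borderline samples, and your controls and duplicates argue against contamination or erratic PCR. Could a 30-minute lysozyme step have left enough thick-walled lactobacilli intact to create the second group? To turn a true 85% into less than 10%, they would have to be recovered roughly fifty times less efficiently than the other bacteria. That is implausible after lysozyme, proteinase K and Buffer AL, particularly when the same procedure readily recovered Lactobacillus from eleven samples. Modest lysis differences could shift percentages and Shannon values, but would not bridge this gap.

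You can use these two groups for the metabolite study. Expect more lactate in the Lactobacillus set, and more acetate, succinate and amines such as putrescine and cadaverine in the anaerobic set.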